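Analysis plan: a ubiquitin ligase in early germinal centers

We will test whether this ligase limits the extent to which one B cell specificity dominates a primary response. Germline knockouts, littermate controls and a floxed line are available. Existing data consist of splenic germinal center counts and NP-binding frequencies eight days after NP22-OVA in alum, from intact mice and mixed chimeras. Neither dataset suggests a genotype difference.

Declaring the ligase irrelevant would mistake a ceiling for an absent effect. NP22-OVA gives NP-specific cells such an avidity advantage that few competitors remain to be displaced. The chimeras have the same limitation and ask only whether mutant cells outcompete wild-type cells. We will therefore establish conditions in which two specificities coexist.

**Conjugates.** We will mix NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in carbonate buffer, pH 8) at 1:1, 5:1 and 10:1 molar ratios overnight at room temperature, remove precipitate and dialyze against PBS. NP per OVA will be estimated as (A430/4230)/(A280/30590), targeting about 3 and 9.

**Pilot.** Wild-type mice will receive 100 µg intraperitoneally, mixed 1:1 with alum. For every batch, day 8 spleens must show both populations clearly. We will proceed only with one OVA-dominant and one NP-dominant conjugate.

**Measurement.** Both genotypes will receive each conjugate in separate groups on that schedule. Live B220+ Fas+ GL7+ cells will be assessed with NP-PE and OVA tetramer in parallel tubes. Tetramers will be freshly assembled from singly biotinylated OVA and streptavidin-PE at a 4.1:1 molar ratio for two hours on ice.

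**Primary outcome.** We will compare per-mouse ratios between genotypes, using OVA/NP for the lighter conjugate and NP/OVA for the heavier. Both should rise in knockouts if the ligase restrains dominance. A shift toward one specificity throughout would suggest a repertoire or antigen-specific effect.

**Supporting checks.** We will report both frequencies, their sum, germinal center size, naive precursor frequencies and serum IgG1 against both targets. ELISA will check that OVA epitopes remain accessible, and B cell-specific deletion will test whether the effect is intrinsic.

**Limits.** Support for this design is confined to one gene at day 8, and conditional deletion may reproduce an effect only partly. The ratio may reflect competition before germinal center entry and measures neither sequence diversity nor later selection.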